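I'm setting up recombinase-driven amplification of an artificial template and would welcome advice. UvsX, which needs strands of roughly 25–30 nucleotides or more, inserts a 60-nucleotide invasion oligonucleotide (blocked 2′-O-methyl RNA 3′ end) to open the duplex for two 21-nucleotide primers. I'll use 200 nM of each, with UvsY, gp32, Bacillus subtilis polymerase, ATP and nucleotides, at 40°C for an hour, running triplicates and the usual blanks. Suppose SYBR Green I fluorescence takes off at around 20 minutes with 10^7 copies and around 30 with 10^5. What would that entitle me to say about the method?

UvsX can form a working filament on the 60-mer but not efficiently on the 21-mers, so the primers depend on the invasion oligonucleotide to expose their binding sites. That oligonucleotide cannot itself be extended, and its 2′-O-methyl stretch is a poor template. Exponential amplification therefore needs a matching duplex and both primers.

SYBR Green reports any double-stranded DNA, so could the signal be primer artefact? The design suppresses that route, and template-independent products should appear at about the same time whatever the input. Your signal comes ten minutes earlier with a hundredfold more template, and your blanks will show any background directly.

With agreeing triplicates and blanks that stay flat or rise much later, you can say that the system amplifies your template isothermally at 40°C, with onset time depending on starting copy number, and detects 10^5 copies in about half an hour. A hundredfold is about 6.6 doublings, which implies a doubling time of roughly 1.5 minutes. A fuller dilution series would then establish the quantitative range and detection limit.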